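A physiologist would naturally assume that equal doses of pentobarbital are equivalent, whoever sells them. Yet arteries from rats euthanised with one brand barely respond to flow, while another brand leaves the response intact. Washing does not remove the difference, which possibly comes from additives. A correct calculation of the active ingredient can thus miss what distinguishes two products.

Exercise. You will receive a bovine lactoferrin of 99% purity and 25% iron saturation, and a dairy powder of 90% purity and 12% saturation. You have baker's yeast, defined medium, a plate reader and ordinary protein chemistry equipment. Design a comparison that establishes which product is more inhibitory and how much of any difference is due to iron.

Solution. Multiplying purity by the empty fraction gives 0.74 and 0.79, suggesting a tie. Like the drug dose, these figures ignore what else each manufacturer delivers, which here includes lactoferrin fragments. If the powder is rich in them and the pure product is intact, provisionally expect the powder to be 8- to 16-fold more potent when both are iron-depleted, probably because of those fragments, and further ahead as supplied. Stripping iron from the intact protein does not close such a gap.

Begin with SDS-PAGE at 2 and 100 μg per lane. Prepare untreated, depleted and loaded portions of each product, remeasure protein and iron, and test all six together up to 1,024 μg/ml. The powder may stay active after dialysis and fail after loading, but neither outcome excludes fragments. Read the contribution of iron within each product, and that of source from the depleted pair.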